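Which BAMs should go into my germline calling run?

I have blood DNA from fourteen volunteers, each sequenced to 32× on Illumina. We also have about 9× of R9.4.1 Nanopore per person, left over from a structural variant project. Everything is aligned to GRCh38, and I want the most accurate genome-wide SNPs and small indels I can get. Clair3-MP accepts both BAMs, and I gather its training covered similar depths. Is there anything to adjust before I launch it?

Best answer: Call the Illumina reads alone. Shallow Nanopore adds weak candidates and conflicting indel alleles in repeats, blurring your clean evidence even when the model was trained on that mix. Expect roughly triple the error, with indels hit hardest. Combining pays below about 15× Illumina, or with Nanopore near 30× when SNPs or duplications matter.

Labs report mixed results, so downsample a truth sample excluded from training to your depths and call it both ways. Score SNPs and indels separately, and switch only if (1 − joint F1)/(1 − Illumina F1) is below one for both.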